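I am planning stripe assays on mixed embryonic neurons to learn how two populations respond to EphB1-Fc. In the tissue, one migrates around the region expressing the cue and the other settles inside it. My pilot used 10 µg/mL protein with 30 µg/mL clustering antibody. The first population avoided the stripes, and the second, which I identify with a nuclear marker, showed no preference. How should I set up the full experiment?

Make a fivefold higher coating your main condition. A dose that repels one population can be too weak to stop another, so cells that detect EphB1 may still look indifferent. Replicating only the pilot could give you a reproducible false negative.

1. Precluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG. In parallel, prepare 10 µg/mL with 30 µg/mL antibody. The antibody does not have to rise in proportion.

2. Prepare Fc-only coverslips for both conditions, matching molarity and antibody concentration.

3. Coat the stripes for 30 minutes at 37°C and overlay with laminin and poly-L-lysine. Seed about 750 cells/mm², fix two days later, and stain for your marker.

4. Count each population's somata separately, because avoidance and accumulation can cancel in a total. Divide by the area of the relevant stripes, and use these densities to calculate D_on/(D_on + D_off). Values below 0.5 indicate avoidance, and values above it indicate accumulation.

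5. Continue with the dose that reveals both behaviors while its control stays close to 0.5.

6. If the second population is still evenly spread, compare Src phosphorylation at tyrosine 418 in its cells on and off the stripes. Unequal staining suggests that they sense the cue and that more protein is worth trying.

7. If it accumulates, test motility, since attraction or adhesion could give the same picture. Use time-lapse imaging, or treat explants with 5 µg/mL soluble EphB1-Fc and measure migration by cell type, as overall outgrowth can hide slowing. You can also ask whether a Src activator at 5 µM removes the accumulation. Stripe preference under the inhibitor PP2 does not by itself prove arrest.

These amounts have little optimization behind them, and the threshold may shift with lot and surface. To locate yours, add intermediate doses at a fixed protein-to-antibody ratio.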